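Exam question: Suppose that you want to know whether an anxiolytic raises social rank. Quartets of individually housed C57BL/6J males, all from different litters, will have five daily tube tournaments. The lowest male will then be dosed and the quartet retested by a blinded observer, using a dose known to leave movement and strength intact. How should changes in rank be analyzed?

Model answer: Sedation would ordinarily be the first concern, but this dose spares motor function. The larger issue is that a change score needs a steady baseline, and this baseline comes from subjects whose only contact is the measurement itself. Fleeting contests probably disclose relationships far more readily than they forge them. When an order is still fluctuating, whoever is picked at the bottom will often rise unaided.

These males are strangers outside the tube, so frequent reversals may well continue beyond day five. The dosed mouse cannot fall, and any spontaneous climb would be credited to the drug. Vehicle controls would expose that drift, but a real effect could still be lost in it.

The analysis therefore depends on establishing a hierarchy beforehand. Run a resident-intruder round robin, in which each pair meets for 30 to 60 minutes in each male's cage, making twelve encounters across roughly six days. From the opponents' defensive durations, A and B, compute A/(A+B). Higher values predict lower rank, which neither attacks nor weight in matched groups can be relied on to do.

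Next hold at least seven daily tournaments of two round robins. Evidence across laboratories is mixed, so demonstrate stability in these animals by comparing repeated wins with the chance rate of one half. Dose only quartets whose ranks have stayed fixed for four round robins, and compare the proportion of bottom males that rise with that in vehicle-treated quartets meeting the same criterion.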